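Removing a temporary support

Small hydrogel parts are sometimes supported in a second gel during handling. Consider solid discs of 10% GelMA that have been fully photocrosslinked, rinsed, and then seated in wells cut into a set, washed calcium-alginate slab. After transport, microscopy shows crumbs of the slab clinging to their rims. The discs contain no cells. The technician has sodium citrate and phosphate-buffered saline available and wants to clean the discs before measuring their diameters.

The alginate here lies outside the GelMA, because both gels had set before they touched. An ordinary citrate wash is therefore appropriate.

Removal becomes difficult when GelMA is cured around alginate particles. Citrate then releases the calcium, but long chains can remain inside for days, probably because they diffuse poorly through the network. Such particles should be made from shortened alginate. Crumbs on a rim dissolve directly into the bath, so commercial alginate needs no preparation for this use.

Immerse the discs in a generous volume of 55 mM sodium citrate in phosphate-buffered saline at 37 °C, and agitate gently for about 20 minutes. Both citrate and phosphate capture calcium. Discard the bath, rinse several times, and let the discs equilibrate in the measurement buffer before recording their diameters.

Laboratories report mixed results with alginate removal, and this timing may not suit every preparation. Inspect the rims of the first few discs under the microscope, and give them another wash if any crumbs remain.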